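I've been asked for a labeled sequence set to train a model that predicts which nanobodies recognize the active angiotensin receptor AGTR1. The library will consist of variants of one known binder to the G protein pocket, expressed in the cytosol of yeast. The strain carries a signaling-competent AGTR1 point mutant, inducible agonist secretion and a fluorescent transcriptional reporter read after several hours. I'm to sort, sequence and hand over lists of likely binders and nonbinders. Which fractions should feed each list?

Cytosolic active-state nanobodies can make this kind of yeast brighter. A related group raises mutant AGTR1's agonist-driven output roughly two- to tenfold or more and leaves basal output alone. They may escort extra receptor to the surface, though that explanation is unproven. If I reasoned that occupying the G protein pocket must block signaling, I would label such binders as negatives and teach the model the reverse of what we want.

I can't assign labels from binding site alone, since the active-state nanobody AD101 shuts off the adenosine A2A receptor's response. So my first job is to find out what our parent does.

1. I'll express the parent and an irrelevant nanobody separately in the screening strain, using the library's format.
2. I'll compare output, corrected for cell density, at zero, intermediate and maximal agonist. That gives me the parent's direction, with no information on mechanism.
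3. If output rises, candidate binders come from the bright fraction. If it falls, they come from the dim fraction. If it doesn't move, I'll verify nanobody expression and the agonist response, then sequence both tails separately.
4. For a bright sort, I'll use the agonist level that best separates parent from control and leave room in the gate for twofold gains. Then I'll sort without agonist and keep cells at baseline. This scheme is extrapolated from single clones, so I'm treating the first library run as a pilot.
5. I'll retest individual clones and keep enhancers that repeatedly beat the control, whether or not surface receptor increases. Any dim candidates must still have their receptor and reporter.
6. I'll confirm that hits leave an unrelated receptor unaffected and raise AGTR1's agonist affinity.

The modelers will get reporter direction and confirmed binding as separate columns, and I won't assign either until the parent has been measured.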